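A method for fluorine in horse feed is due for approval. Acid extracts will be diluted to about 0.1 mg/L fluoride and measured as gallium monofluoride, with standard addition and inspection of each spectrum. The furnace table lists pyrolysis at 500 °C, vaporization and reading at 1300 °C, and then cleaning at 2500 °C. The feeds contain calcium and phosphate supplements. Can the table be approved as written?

Begin with where the number comes from. Gallium combines with fluorine in the furnace, and the instrument records the light that this vapor absorbs during the reading step. For heat to bias that record, it must alter either the amount of gallium monofluoride present or the other absorption at its wavelength before the recording ends.

A reading taken at 1600 °C meets that condition. In simple 0.1 mg/L fluoride solutions, 200 mg/L calcium then reduces recovery by about a fifth, probably because calcium atoms capture fluorine. Phosphate's overlapping spectrum is also much stronger. Since the useful signal crests near 1200 °C, nothing is gained in return. Hence the rule is to read at about 1300 °C, with dilution and standard addition for leftover sensitivity changes and a spectral check for overlap.

Now apply this to the table. The reading occurs at 1300 °C, and the furnace reaches 2500 °C only afterward, to clear residue. That step cannot change an absorbance already recorded. Approve the program and leave the cleaning step hot.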